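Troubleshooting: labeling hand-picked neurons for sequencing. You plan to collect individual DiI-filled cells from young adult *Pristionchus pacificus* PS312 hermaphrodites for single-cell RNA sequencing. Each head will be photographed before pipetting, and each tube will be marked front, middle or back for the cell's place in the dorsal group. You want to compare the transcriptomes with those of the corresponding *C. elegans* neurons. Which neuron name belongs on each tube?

A dye pattern arises from whichever neurons take up the dye, so two species can show similar rows made of different cells. Here the row resembles ASK, ADL and ASI of *C. elegans*, but those names would probably match all three tubes to the wrong reference.

The back cell, AM2, is well supported as ADL, since no other amphid axon bypasses the commissure and branches dorsally and ventrally. The middle cell, AM4, is likely ASK. The front cell, AM9, is likely ADF, chiefly on account of the bulbous base under its two cilia.

Locate AM2 before collecting anything.

1. Wash well-fed worms once in M9 and divide them between two tubes.
2. Give one tube DiI and the other DiO, each diluted 1:150 (6.7 µM) in 300 µl of M9. Incubate for two hours at about 23°C.
3. Wash each batch twice in 800 µl of M9, and leave the worms on OP50-seeded NGM for about 30 minutes.
4. Image both batches in the same orientation. Expect five amphid pairs with DiI, but only AM2 and AM8 (ASJ) with DiO.
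5. Compare the single dorsal DiO cell on each side with the DiI row. If it matches the back position, call it AM2 and count forward to AM4 and AM9.
6. If it does not match, confirm that the stain works on *C. elegans* and trace the axons before naming any tube.

Collect from DiI-stained animals, since DiO leaves two of your three targets dark. Use the AM numbers as the permanent sample identifiers, because they will stay valid if a proposed counterpart is revised.

Once the stains agree, label the front tube AM9 (provisional ADF), the middle tube AM4 (provisional ASK) and the back tube AM2 (ADL), and choose the reference transcriptomes accordingly.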